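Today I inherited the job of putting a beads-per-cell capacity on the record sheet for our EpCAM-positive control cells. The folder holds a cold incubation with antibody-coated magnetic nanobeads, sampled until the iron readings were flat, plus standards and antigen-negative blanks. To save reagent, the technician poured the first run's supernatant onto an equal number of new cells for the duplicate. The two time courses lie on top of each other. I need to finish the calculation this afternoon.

The key step is to compare the duplicate with the first run, because it was fed that run's leftovers. It loaded just as fast and just as far. The liquid therefore still held plenty of effective beads when the first cells stopped binding.

I would have worried if the second curve had been much slower or lower. A nanobead suspension can lose its ability to load cells while most of its particles remain, perhaps because the best binders are scarce and go first. I would then have needed successive incubations with unused beads to find where loading really ends. These leftovers loaded a whole second batch, so that concern does not apply.

I'll do the ordinary calculation. I'll convert iron to bead counts using the standards, divide by the number of cells recovered and subtract the blanks. Then I'll fit b(t) = A(1 − exp(−kt)) to each run and enter the mean A as capacity for this bead lot at this temperature. I'll also note on the sheet how the duplicate was prepared.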